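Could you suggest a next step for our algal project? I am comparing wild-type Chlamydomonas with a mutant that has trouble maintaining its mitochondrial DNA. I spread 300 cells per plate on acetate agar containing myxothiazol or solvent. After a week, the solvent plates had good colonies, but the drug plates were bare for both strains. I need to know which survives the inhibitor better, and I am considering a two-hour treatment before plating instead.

Keep the cells on myxothiazol and wait longer. Survivors may divide too slowly to show within a week, and a two-hour treatment would measure recovery after washout. Search a spare plate microscopically for healthy green microcolonies. If they grow to countable size, score both strains that same day, including small colonies. Count solvent plates earlier, before crowding, and report both times. Each strain's percent survival is 100 × drug colonies / solvent colonies. This reasoning is borrowed from limited evidence in another organism, so let the spare plate set your endpoint.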